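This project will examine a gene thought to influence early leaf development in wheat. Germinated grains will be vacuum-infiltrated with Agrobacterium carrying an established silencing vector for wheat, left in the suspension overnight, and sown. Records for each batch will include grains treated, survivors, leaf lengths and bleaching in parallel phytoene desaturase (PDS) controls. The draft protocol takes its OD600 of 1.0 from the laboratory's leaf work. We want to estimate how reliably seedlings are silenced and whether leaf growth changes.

Bacterial density will be settled before any growth effect is analysed. When germinated seeds remain in Agrobacterium for many hours, silencing often peaks well below OD600 1.0, and excess bacteria can reduce success severalfold. Stress or plant defences may be responsible, but the cause is unproven. Keeping the draft value could leave most plants unsilenced and conceal a real phenotype.

1. We will take 0.3 as the provisional density, since it suits vacuum-based cereal seed treatments. It is only a guide, as some hosts and delivery methods favour 0.5–0.8 or tolerate a wide range.

2. We will grow the bacteria with antibiotics at 28°C for about 24 hours and resuspend them in the vector's usual infiltration buffer.

3. We will prepare OD600 values of 0.2, 0.3, 0.4, 0.6, 0.8 and 1.0. Each requires a stock volume equal to final volume × target OD600 / stock OD600.

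4. We will assign grains randomly to replicate batches, holding vacuum settings and contact time constant. No further wounding or additives will be introduced while density is unresolved.

5. We will pair each PDS batch with an empty-vector batch at the same density. Heavy, prolonged inoculation can cause pallor that would otherwise be scored as silencing.

6. Once bleaching has developed, we will score all batches at the same age. The primary outcome is usable silenced seedlings divided by grains treated, with the batch as the unit of replication. Survival will also be reported, because a percentage of survivors alone hides losses.

7. We will plot this outcome against density and select the highest mean. We will not fit a straight line, which would miss an intermediate peak.

8. At the selected density, we will confirm target knockdown in the relevant leaf by RT-qPCR, because the share of bleached plants does not measure its strength. We will then compare leaf lengths between target and empty-vector batches.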